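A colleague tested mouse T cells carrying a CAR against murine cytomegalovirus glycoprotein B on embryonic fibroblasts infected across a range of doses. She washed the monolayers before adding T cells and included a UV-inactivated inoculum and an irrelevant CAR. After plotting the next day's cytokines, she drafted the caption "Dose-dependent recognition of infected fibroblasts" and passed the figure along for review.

That caption would credit the fibroblasts with a signal that free virions may have caused. Glycoprotein B is on the viral envelope, where it can trigger a CAR, and heavier infections release more particles. Her wash and UV control address the inoculum but miss progeny made during coculture. The irrelevant CAR stays silent either way.

She should first culture 50,000 T cells without targets, adding no virus or 0.5–8 infectious units of purified virions per cell, and measure cytokines after 24 hours. Both CARs and non-transduced cells belong on the plate, each with an anti-CD3/CD28 control. A virion response unique to her antiviral CAR shows particle recognition. Matching genome counts to her infected cultures by qPCR would show whether particles could explain the figure, though it would not justify subtracting them.

To keep her claim, she needs independent evidence, such as glycoprotein B on unpermeabilised fibroblasts together with CAR-specific lysis. Meanwhile, the caption should read "Cytokine response to cell-associated antigen, virion-associated antigen or both."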